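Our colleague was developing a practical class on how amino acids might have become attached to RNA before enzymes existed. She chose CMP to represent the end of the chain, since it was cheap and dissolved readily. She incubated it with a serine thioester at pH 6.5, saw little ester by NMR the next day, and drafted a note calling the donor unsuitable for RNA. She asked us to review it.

The conclusion is premature. CMP's phosphate monoester strongly suppresses this reaction, probably by raising the diol's pKa. Plain cytidine better matches RNA's singly charged diester in reactivity, and its 5′-hydroxyl hardly competes. Repeat with 20 mM cytidine and 200 mM thioester in 0.5 M MES, pH 6.5, for at least a day at room temperature. Divide the diol esters' combined H1′ integrals by the total for all cytidine species. Because findings vary between laboratories, run CMP alongside and check against an RNA duplex before judging the donor.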